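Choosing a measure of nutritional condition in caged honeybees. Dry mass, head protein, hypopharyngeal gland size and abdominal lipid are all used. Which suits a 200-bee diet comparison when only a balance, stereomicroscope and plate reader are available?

I'd use head protein. It responds well to dietary protein, and 200 bees fit on about six plates in duplicate. Sample at eight to ten days old, grind each rinsed head in 500 µL of PBS, spin, and assay by Bradford or BCA, trying a few dilutions first.

- Dry mass is a cheap addition. Remove the gut and dry the headless body at 60°C to constant weight.
- Gland size is better if nursing capacity is the question, but dissection is slow, so use five bees per cage.
- Abdominal lipid suits diets differing in fat or energy, but needs solvents and a fume hood.

Spread the bees over at least four cages per diet and record consumption, since the cage is your replicate. Even well-fed cages contain varying shares of forager-like bees by this age, with lighter bodies and shrunken glands, so check that any diet difference holds across cages.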